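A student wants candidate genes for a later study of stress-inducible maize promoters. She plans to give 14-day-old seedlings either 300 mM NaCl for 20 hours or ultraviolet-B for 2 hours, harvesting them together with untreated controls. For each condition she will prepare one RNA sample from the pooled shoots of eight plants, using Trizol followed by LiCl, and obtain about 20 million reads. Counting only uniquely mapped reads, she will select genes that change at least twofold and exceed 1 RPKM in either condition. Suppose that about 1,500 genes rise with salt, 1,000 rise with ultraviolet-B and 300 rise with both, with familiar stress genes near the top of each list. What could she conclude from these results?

With one library per condition, she cannot estimate biological variation or attach reliable significance to individual changes. That matters little when choosing candidates for later testing. Pooling eight plants dampens individual differences, the expression cutoff removes much of the counting noise, and the familiar stress genes indicate that both treatments worked. Some borderline calls will be false, but large changes in well-expressed genes should mostly hold.

She can conclude that she has useful candidates: about 1,200 passing her threshold only with salt, 700 only with ultraviolet-B and 300 with both under these exposures. She should prioritise strongly induced genes with low control expression and confirm them by RT-qPCR in fresh plants before cloning their promoters.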